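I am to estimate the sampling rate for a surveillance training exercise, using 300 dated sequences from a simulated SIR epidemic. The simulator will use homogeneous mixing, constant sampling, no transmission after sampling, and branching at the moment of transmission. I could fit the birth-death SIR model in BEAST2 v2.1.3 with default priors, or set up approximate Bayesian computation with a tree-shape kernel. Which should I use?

This model contains two unknowns, population size N and transmission rate β, that drive early growth jointly. An excess in one can hide a shortfall in the other. Indeed, BEAST2 on these settings can return roughly five times the true N and a tenth of the true β, for no established reason. Labs differ on this, so anyone reporting those two should test their recovery on known values.

But my target is the sampling rate, and the simulator meets the model's assumptions by construction. Under just these conditions BEAST2 recovers sampling and removal well, and the kernel method is the less accurate one. Switching would cost time and probably worsen my answer.

I'll use BEAST2, confirm that replicate chains converge, and report the sampling rate with its interval.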